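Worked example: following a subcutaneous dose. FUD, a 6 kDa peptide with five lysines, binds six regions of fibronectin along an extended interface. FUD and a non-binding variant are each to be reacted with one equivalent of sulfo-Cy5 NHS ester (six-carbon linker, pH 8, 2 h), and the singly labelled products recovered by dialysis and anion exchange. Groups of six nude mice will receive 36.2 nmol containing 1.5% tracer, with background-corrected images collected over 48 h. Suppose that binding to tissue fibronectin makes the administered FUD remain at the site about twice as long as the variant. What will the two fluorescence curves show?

The camera sees only the labelled 1.5%, so the question is whether those molecules behave like the rest. Attaching sulfo-Cy5 removes a positive charge and adds a bulky anionic group, which could weaken binding and let unlabelled FUD outcompete the tracer. To erase the difference between the curves, though, it would have to substantially impair most of the labelled molecules. That seems unlikely here. Each carries just one dye on a flexible linker, the label is distributed among five lysines and the amino terminus, and binding is shared across six regions of fibronectin, largely through an extended backbone interaction. One positional isomer might bind less well, but most should retain their contacts. A competition assay against unlabelled FUD would quantify any modest loss.

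The other consideration is whether brightness tracks the amount remaining. Concentrated Cy5 can quench itself or reabsorb its emission, flattening the early curve. Your dose contains only about 0.54 nmol of dye, or roughly 5 µM if injected in 100 µl. With a soluble sulfonated dye, single labelling and a large excess of unlabelled peptide, these effects should be small and similar in both groups.

You should therefore see both injection-site signals fall towards background, perhaps after a brief plateau as the depot spreads, with FUD declining more slowly. Normalised to their starting signals, the FUD curve should take about twice as long to reach half intensity. If loss is approximately first order, about half the FUD signal will remain when the variant is down to a quarter, and the area under the normalised FUD curve will be about double. Image frequently in the first several hours, since peptides this small may be largely gone well before 48 hours.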